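A tetramer probe must hold on to a T cell's receptors for that cell to be counted. In tumours, after vaccination against a self antigen, tetramers can find fewer cells than a cytokine assay does. The impaired cells probably bind too poorly, so the population seems more functional than it is.

In cultures infected with a cell-fusing fluorescent virus, dying cells stop glowing, although their clustered nuclei can stay on the dish. Counting by fluorescence omits the most advanced infections. Both methods depend on a signal that is least reliable in the worst affected cells.

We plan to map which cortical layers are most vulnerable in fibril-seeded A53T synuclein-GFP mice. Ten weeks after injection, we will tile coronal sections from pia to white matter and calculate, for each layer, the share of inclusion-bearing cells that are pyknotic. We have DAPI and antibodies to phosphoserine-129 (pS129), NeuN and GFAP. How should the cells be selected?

Selection must not depend on the health that we are mapping, or the hardest-hit places may look spared. The counterpart of tetramer binding is pS129, which is missing from a small group of inclusions that often accompany pyknotic nuclei. The reason is unknown. Requiring it would undercount death and could misrank the layers.

Unlike the viral reporter, GFP is the dependable signal here, since its inclusions correspond to fibrils and remain visible in pyknotic cells. Select cells by dense or flame-shaped GFP deposits, and add pS129 status afterwards without rejecting any. Report pyknosis among all these cells, then by NeuN and GFAP labelling. Astrocytes can carry most late inclusions and far outlive affected neurons, so a layer rich in them can appear falsely resistant.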